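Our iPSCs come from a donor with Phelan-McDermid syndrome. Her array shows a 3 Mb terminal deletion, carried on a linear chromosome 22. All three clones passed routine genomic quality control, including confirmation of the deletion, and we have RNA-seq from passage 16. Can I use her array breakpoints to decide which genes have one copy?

Yes. Donor coordinates become unreliable when the deletion sits on a ring chromosome, because rings can break and rearrange in iPSCs while still appearing as rings on a karyotype. That situation calls for an array from each RNA harvest. Your donor's chromosome 22 is linear, so it lacks that source of instability.

Make sure the array and gene annotation use the same genome build. Label genes inside the deletion as one-copy and the remaining chromosome 22 genes as two-copy, flagging any that span the breakpoint. Then proceed with your expression analysis.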